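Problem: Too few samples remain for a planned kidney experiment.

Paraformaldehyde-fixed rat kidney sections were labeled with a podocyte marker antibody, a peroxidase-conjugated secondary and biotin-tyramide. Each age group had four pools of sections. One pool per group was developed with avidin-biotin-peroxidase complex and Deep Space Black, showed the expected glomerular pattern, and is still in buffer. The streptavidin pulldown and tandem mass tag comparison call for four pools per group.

Solution: Use the developed pool as the fourth replicate. Staining need not prevent capture, probably because hot detergent unfolds avidin while biotin stays covalently attached. Omitting that pool raises the standard error by about 15%.

Sonicate each pool separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat at 99 °C for an hour. Dilute to 2% SDS for capture, and tag each digest individually. Support is limited to mouse brain, so confirm that developed kidney pools cluster with their unstained partners. If they shift consistently, model staining or exclude them.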